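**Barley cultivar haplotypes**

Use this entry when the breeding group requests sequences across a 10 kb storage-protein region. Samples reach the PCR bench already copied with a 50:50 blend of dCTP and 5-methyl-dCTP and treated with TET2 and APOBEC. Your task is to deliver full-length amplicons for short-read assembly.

Add 5-methyl-dCTP to the post-conversion PCR, even though it was already used during copying.

1. Select a long-range polymerase that incorporates it and reads uracil, because conversion leaves uracil behind.
2. Use 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM of every other dNTP. Long converted templates that fail with normal nucleotides can amplify well in this mixture, and their patterns are retained.
3. Run a normal-dNTP tube in parallel and compare 10 kb bands, because the benefit is unconfirmed in barley.
4. If product is scarce, vary the methylated proportion first, since the optimum is unknown.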